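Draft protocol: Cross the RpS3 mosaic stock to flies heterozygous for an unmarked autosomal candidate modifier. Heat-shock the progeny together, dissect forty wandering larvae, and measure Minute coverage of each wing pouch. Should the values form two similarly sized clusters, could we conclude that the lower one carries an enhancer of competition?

Comments: These groups would be defined by the reading itself. If a sample contains distinct subpopulations, selecting low values can simply select one of them. Pieces from a plasma-separation strip likewise give different protein yields according to where they are cut, for unknown reasons.

Sex also segregates one to one here, and the lower cluster is probably male, so an inert allele could be declared an enhancer. Minute coverage is substantially lower in males, even with autosomal FLP, whereas neutral clones and border apoptosis show no detectable sex difference.

1. Sex larvae before dissection, and identify carriers independently of coverage.
2. Compare carriers with non-carriers of the same sex and heat-shock batch.
3. Separately score the apoptotic fraction of losers within 8 µm of winners, imaging the full depth.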